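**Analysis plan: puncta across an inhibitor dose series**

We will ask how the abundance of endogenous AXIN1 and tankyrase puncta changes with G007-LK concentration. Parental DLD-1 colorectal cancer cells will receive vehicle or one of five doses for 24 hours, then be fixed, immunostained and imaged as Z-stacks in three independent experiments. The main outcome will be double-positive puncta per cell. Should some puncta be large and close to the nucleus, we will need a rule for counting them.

**Inclusion rule.** Large perinuclear bodies are a problem of interpretation in HEK293 cells, whose resident adenoviral E1B-55k drives AXIN1, APC, DVL2 and tankyrase into them. Findings in that line differ between labs, which is why its users check their own stocks by co-staining. DLD-1 comes from a colorectal tumor, is unrelated to 293 cells and carries no E1B-55k. That protein can neither create a body here nor enlarge an existing one. Perinuclear puncta will therefore be counted like any others, using the standard analysis.

**Procedure.**

1. Select fields using the nuclear channel, and acquire every condition within an experiment at the same exposure and Z-spacing, avoiding saturation.
2. Code the files so that the analyst does not know the dose.
3. Segment nuclei and cell outlines, excluding cells cut by the image border. Retain about 100 cells per condition in each experiment.
4. Subtract background and detect puncta in three dimensions, with one threshold per channel for all conditions in that experiment.
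5. Call a tankyrase punctum double-positive when at least half its volume overlaps an AXIN1 punctum.
6. Record the number, volume and integrated intensity of double-positive puncta for each cell, keeping cells with no puncta in the count as zeros.
7. Average the counts within each condition and experiment, so that the independent experiment is the unit of replication.
8. Compare each dose with vehicle by analysis of variance, with experiment as a block and Dunnett's adjustment.

**Reporting.** We will plot the three experiment means at each dose and give differences from vehicle with 95% confidence intervals. A rise with dose will be reported as inhibitor-induced accumulation of endogenous AXIN1 and tankyrase in shared puncta, with the large perinuclear ones included in the total.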